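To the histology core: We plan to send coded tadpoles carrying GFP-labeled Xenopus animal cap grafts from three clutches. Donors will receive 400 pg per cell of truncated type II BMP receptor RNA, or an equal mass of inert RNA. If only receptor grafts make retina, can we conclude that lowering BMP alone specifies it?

Reply: Injection stress is the obvious worry, but your inert RNA covers that. However, the attribution rests on one blocker at one dose, and anything else it inhibits gets booked to its target. In honey testing, catalase destroys peroxide but also blunts antibacterial methylglyoxal, so peroxide can be overcredited.

Your receptor can suppress Activin/Nodal–Smad2 even when BMP blockade is partial. Losing both promotes retina, so you could overstate BMP's role.

Experience differs between labs, so please check first. Send stage 15 lysates spanning 0–400 pg, prepared with phosphatase inhibitors, for phospho-Smad1/5/8 and phospho-Smad2 blots. Choose the strongest BMP inhibition that leaves phospho-Smad2 at control levels, or report dual inhibition if none does. For any follow-up outside frog caps, compare with and without Activin/Nodal inhibition, because continuous dual blockade can lower eye-field expression in adherent human embryonic stem cells.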